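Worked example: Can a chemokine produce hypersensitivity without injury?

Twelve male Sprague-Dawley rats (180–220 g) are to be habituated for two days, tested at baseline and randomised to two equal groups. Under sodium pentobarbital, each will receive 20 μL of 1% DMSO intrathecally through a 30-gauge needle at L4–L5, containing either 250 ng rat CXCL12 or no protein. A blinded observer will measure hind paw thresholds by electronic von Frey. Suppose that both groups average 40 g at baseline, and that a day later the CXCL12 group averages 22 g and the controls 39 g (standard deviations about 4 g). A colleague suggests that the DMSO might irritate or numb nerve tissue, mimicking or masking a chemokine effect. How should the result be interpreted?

For DMSO to explain the result, it would have to act differently in the two groups, yet both receive the same dose, along with the same needle puncture and anaesthetic. That dose is only 0.2 μL of DMSO, which is quickly diluted in cerebrospinal fluid and cleared long before testing. The controls also show what the vehicle and procedure do together: thresholds move from 40 g to 39 g, a negligible change against a standard deviation of 4 g. Irritation sufficient to mimic CXCL12 would have lowered those thresholds, while lasting numbness would have raised them and worked against the observed effect.

The difference between groups is 17 g. With six rats in each, its standard error is about 2.3 g, giving a 95% confidence interval of roughly 12 to 22 g. Randomisation and blinded testing support attributing this to the protein.

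A single intrathecal dose of 250 ng CXCL12 therefore produces mechanical hypersensitivity in male rats without nerve injury, lowering withdrawal thresholds by about 45% at one day.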